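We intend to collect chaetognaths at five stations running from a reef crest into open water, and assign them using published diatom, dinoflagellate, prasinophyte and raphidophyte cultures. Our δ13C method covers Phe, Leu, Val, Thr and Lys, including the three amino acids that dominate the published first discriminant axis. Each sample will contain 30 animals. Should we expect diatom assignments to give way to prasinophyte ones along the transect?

Keeping the strongest predictors is different from keeping all the necessary ones. A leading axis describes the largest differences among groups taken together. Two groups can sit side by side on it and part only along a lesser axis, so a variable that looks secondary may be essential to them.

In the full culture model, isoleucine contributes to the second axis, along with Thr and Lys, and your method doesn't cover it. Even if feeding changes just as you suppose, expect a weakened or patchy trend in the labels. You might infer that reef and ocean food webs are well mixed when the model simply cannot distinguish their sources.

Without Ile, cultured diatoms and prasinophytes overlap too far for useful assignment. You couldn't deduce that from the loadings, since Lys loads on the same axis and all four groups survive its omission. The finding rests on a single library, so measure its severity by fitting both panels, each centred separately, and comparing cross-validated errors pair by pair. Extend your method to Ile before the cruise if possible. Failing that, if the pair merges, plot individual centred amino acids against distance, looking for the higher Phe and lower Thr and Lys that tend to mark reef consumers.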